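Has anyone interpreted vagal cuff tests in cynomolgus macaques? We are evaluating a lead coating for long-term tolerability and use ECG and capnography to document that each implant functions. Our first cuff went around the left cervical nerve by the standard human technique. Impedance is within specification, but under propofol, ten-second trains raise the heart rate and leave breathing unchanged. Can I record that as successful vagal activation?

A cuff response reflects every nerve inside the cuff, and impedance cannot say which nerves those are. In rhesus macaques, the sympathetic trunk can lie against the vagus or share its covering, so the human technique may capture both and produce tachycardia. The evidence is sparse even in rhesus, and you must check whether it applies to cynomolgus. I would not record a pass yet.

Have your surgeon follow the trunk along the exposure under magnification, suspecting fusion if only one cord is visible. If it is enclosed, free it, opening shared epineurium only where needed and protecting the fascicles. Then replace the cuff around the vagus alone.

Your trains may also be too short, because rhesus breathing begins slowing after roughly 15 seconds. With spontaneous breathing, try 30-second biphasic trains at 30 Hz and 100 µs per phase, separated by at least 30 seconds, increasing from 0.2 mA. The rhesus pattern is a repeatable respiratory drop of over 20% with minimal cardiac slowing, but establish your own thresholds. Losing the tachycardia would support trunk capture, though it would not prove purely vagal stimulation.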